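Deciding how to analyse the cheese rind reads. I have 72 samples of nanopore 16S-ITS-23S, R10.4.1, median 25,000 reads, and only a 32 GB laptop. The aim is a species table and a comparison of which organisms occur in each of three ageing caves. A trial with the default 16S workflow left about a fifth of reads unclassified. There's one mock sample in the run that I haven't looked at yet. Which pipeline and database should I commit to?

I'll use Emu with the GTDB version of GROND, a full-operon database, provided it passes the mock. The unclassified fifth probably reflects a 16S-only reference or unsuitable thresholds, though rinds also carry poorly described species.

1. I'll trim primers and filter with chopper to Q15 and roughly 3,500 to 6,000 bases, checking the length histogram first.
2. The mock goes first. I want every expected bacterium, abundances within roughly twofold, and false species below about 0.1%. Those false calls will set my reporting threshold. Passing validates only those strains.
3. Next comes the trial sample, with a BLAST of twenty leftover reads to separate novel organisms from chimeras or off-target products.
4. I'll then fix the versions and settings and run samples one at a time with the dereplicated database. If memory runs short, lowering Emu's minimap2 batch size should help.
5. For the caves, I'll rarefy to equal depth, compare detection frequencies, and run PERMANOVA on Jaccard and Bray-Curtis distances, allowing for cheese type and batch. Each wheel counts as one replicate.
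6. Zeros will mean "not detected", since operon profiling can miss an abundant genus even while finding it in other samples. This may not affect my workflow, so before calling anything absent from a cave, I'll check the unfiltered reads, then test those extracts by short-read 16S or qPCR.

If Emu is too slow, plain minimap2 against GROND is lighter, but gives more spurious species. If key rind organisms lack operon references, I'll extract the 16S portion and use Emu's default database, reporting close relatives as groups. Yeasts and moulds will need a separate fungal ITS run.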